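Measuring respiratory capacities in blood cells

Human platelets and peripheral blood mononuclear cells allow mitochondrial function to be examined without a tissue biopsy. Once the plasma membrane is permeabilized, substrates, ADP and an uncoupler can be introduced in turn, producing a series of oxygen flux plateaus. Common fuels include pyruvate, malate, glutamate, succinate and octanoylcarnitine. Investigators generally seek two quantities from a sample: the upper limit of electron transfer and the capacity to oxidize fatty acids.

These quantities are best obtained in parallel runs. A single cumulative titration assumes that additional substrate is harmless, yet 0.5 mM octanoylcarnitine can inhibit these cells during uncoupled respiration on NADH-linked substrates, with or without succinate. Later plateaus then understate the upper limit.

The first run excludes octanoylcarnitine. Uncoupler is titrated to its optimum in the presence of pyruvate, malate, glutamate and succinate. The resulting flux, less antimycin-resistant consumption, is the electron transfer capacity.

The second run begins with ADP and 0.1 mM malate, followed by octanoylcarnitine and then cytochrome c. Fatty acid oxidation equals the plateau after cytochrome c minus the plateau on low malate. The remaining substrates and uncoupler may follow, although the uncoupled rate should be called maximal only after comparison with an otherwise matching run lacking octanoylcarnitine.

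The inhibition is sparsely documented, and its magnitude and dose dependence are unknown. A laboratory can estimate it by injecting octanoylcarnitine at the uncoupled plateau and calculating 1 − (flux after/flux before) from antimycin-corrected rates. A vehicle control distinguishes the response from drift.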